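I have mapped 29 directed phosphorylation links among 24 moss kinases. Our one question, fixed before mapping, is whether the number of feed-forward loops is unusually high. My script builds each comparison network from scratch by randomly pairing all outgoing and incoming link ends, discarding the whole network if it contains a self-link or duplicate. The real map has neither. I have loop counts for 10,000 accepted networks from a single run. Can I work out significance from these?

Yes, that run is enough. Motif significance needs checking across separate runs when networks come from successive edge switches, because each resembles its predecessor and the sample can cover too narrow a range. Your script starts afresh every time and rejects invalid networks whole. Its draws are therefore independent, and every valid network with your degrees is equally likely. There is no chain to diagnose.

Go ahead with the ordinary calculation. Let b be the number of comparison networks with at least as many feed-forward loops as the moss map, and take p = (b + 1)/10,001. If none reaches your count, report about 0.0001 and say that this is the resolution limit. Divide the observed count by the comparison mean to obtain fold enrichment.

You recorded raw counts, so the result answers your question about the number of loops directly. With one pattern chosen in advance, you need no multiple-testing correction. Report the count, enrichment, p-value and number of networks, and describe the pairing and rejection rule.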